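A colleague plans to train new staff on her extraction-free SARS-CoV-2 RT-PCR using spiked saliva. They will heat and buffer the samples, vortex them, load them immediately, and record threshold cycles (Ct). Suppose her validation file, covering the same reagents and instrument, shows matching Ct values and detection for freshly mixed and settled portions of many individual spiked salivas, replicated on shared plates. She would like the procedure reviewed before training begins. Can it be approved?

Read the paired validation results first, donor by donor, because they decide whether vortexing is acceptable here.

The concern is that mixing heated, buffered saliva just before transfer brings its sediment back into suspension. In samples spiked with inactivated SARS-CoV-2 and tested by SYBR Green N1 RT-PCR, this raises Ct and converts some positives to negatives. The default is therefore to wait at least five minutes and draw only supernatant. Results differ between labs, however, and each should compare the two handlings on portions of the same spiked salivas.

Her file contains exactly that check. It uses many individual salivas, which matters because only some may respond. It also uses replicates and her own assay. Repeatably later or missing Ct values in the mixed portions would call for a change, and on the stated results there are none.

Trainees should still learn that neither handling catches every positive, so a negative cannot exclude infection. Her handling is supported by her own validation, and I would approve the procedure with the vortexing step intact.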